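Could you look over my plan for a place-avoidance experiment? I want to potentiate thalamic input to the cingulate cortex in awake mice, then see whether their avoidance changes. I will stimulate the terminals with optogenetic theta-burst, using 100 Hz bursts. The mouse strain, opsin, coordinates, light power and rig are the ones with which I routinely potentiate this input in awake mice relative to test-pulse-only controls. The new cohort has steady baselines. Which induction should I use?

Most people would reach for theta-burst, and so should you. The choice is risky when its only support comes from slices, because some pathways barely change in awake animals. You already obtain potentiation against controls in this exact awake preparation, so no new protocol screen is needed.

Record your baseline, deliver the usual train, and run the avoidance task alongside controls. Other labs have mixed success, so keep your settings fixed and check the effect as you normally would, subtracting the controls' percentage change from that of the stimulated mice.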